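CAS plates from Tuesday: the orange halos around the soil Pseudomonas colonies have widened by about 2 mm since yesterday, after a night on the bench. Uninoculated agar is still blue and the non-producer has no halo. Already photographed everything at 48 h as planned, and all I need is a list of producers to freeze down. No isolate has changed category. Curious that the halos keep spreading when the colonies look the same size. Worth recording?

It's worth one line in your notebook, but nothing is wrong. Siderophore already in the agar keeps diffusing and stripping iron from the dye, and the cells can go on secreting it without the colonies visibly growing. Your blue agar and halo-free non-producer show that the assay is behaving.

Something like "Halos about 2 mm wider after a night at room temperature, controls and calls unchanged" will do. Make your producer list from the 48 h photos and go ahead with freezing in 15 to 20% glycerol at −80 °C. If you have a master plate, grow the stocks from that, since the detergent in CAS agar can stress cells.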